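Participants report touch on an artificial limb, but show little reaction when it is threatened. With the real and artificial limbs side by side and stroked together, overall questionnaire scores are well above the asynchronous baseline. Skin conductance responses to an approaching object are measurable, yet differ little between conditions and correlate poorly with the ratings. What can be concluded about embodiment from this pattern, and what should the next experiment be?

The pattern supports referral of touch, but does not establish ownership. Touch items alone can lift the overall score, so first analyse touch, ownership and control items separately. The skin conductance result is inconclusive, since responses habituate quickly and any approaching object can cause arousal.

Next, I would run a within-subject experiment, with ownership ratings as the primary outcome:

- Cross synchronous and asynchronous stroking with the real limb visible or hidden, since seeing it may weaken ownership.
- Give 60 seconds of stroking before each standardised threat, with about three threats per condition in counterbalanced order.
- Include a neutral object and, last, a real-limb threat to check sensitivity.

If hiding the limb increases the synchrony effect on ownership and threat responses, visual competition is the likely explanation. If only ratings change, check expectancy effects.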